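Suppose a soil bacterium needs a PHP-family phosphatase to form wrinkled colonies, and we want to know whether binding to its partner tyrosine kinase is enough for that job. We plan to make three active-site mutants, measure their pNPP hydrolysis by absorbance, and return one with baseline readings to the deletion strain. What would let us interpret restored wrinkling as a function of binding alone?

First show that the mutant leaves the kinase phosphorylated in a reaction where wild type removes the phosphate. Absorbance reports only turnover of pNPP, and a baseline reading does not imply zero turnover of the kinase. Php1 H64A shows exactly this mismatch in vitro, perhaps because even a slow enzyme can finish the few turnovers required when enzyme is plentiful.

We therefore need a measure of phosphate on the kinase itself. Within a blot's linear range, the phosphotyrosine signal is P = aNq, where N is the amount of kinase loaded, q is its phosphate per molecule, and a is a detection constant. The total-kinase signal is T = bN, with its own constant b.

Taking P/T = (a/b)q cancels loading. Dividing by the ratio for a no-enzyme reaction on the same blot cancels the constants:

F = (P/T)/(P₀/T₀) = q/q₀.

Thus F is the fraction of phosphate remaining, and an inactive protein gives a value near one. Reject mutants that lower F, since their rescue could be catalytic. Test wrinkling with one that keeps F near one, alongside wild type.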